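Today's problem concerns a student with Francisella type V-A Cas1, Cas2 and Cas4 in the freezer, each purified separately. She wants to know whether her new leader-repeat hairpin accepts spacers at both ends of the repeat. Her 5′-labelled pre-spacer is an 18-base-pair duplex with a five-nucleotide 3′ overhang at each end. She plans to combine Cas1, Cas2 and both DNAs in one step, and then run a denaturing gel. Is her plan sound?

Look at the dimensions of her pre-spacer. Eighteen base pairs plus five nucleotides at either end gives 28 overall. Full-site integration works best at 27–29 nucleotides with overhangs of 4–6, so this DNA is already the right size, and her plan is sound.

You may remember that order of addition can matter with these proteins. That happens when long overhangs must be cut back by Cas4. Separately purified Cas1 can inhibit that cutting, so you would let micromolar Cas4 act first, or use a co-expressed, co-purified complex. Her DNA needs no cutting, so there is nothing for that inhibition to hold up. Cas4 can stay in the freezer. Pretreatment might even hurt, because free Cas4 can degrade the substrate, and overhangs below three nucleotides do not support full-site integration.

So let us set it up as she intended. First, she makes her buffer, which contains 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.

Second, she combines about 10 nM pre-spacer, 150 nM hairpin, 1 µM Cas1 and 5–10 µM Cas2 in a single tube. The extra Cas2 is useful because it favours the full-site reaction she is asking about. She also prepares a tube without protein, to show where unreacted DNA runs.

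Third, she leaves the tubes at 30 °C for 30 minutes, and then ends the reactions with EDTA and proteinase K.

Finally, she runs denaturing PAGE with size markers. The hairpin lets her tell half-site from full-site products by their lengths, which she can calculate beforehand from her design. A band at the full-site size is the evidence she wants, and sequencing would confirm the exact junctions. If that band is missing, she should check her annealing, her target and the activity of Cas1 and Cas2.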